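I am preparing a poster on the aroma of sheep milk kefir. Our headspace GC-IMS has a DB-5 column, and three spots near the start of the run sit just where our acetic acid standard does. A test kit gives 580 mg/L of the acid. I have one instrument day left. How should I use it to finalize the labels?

Spend the morning running acetic acid, ethyl acetate, diacetyl and ethanol separately. Together, the ester and diacetyl can counterfeit all three spots, while even 700 mg/L of acid may go undetected. This happens on some instruments only, so check yours.

Then measure a similar low-yeast milk containing at least 580 mg/L acid. If the spots are missing, tentatively relabel those matching your aroma standards, note the overlap, and report the kit's acid value. Should diacetyl overlap the acid, try a polar column or, if permitted, a drift tube near 120 °C.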